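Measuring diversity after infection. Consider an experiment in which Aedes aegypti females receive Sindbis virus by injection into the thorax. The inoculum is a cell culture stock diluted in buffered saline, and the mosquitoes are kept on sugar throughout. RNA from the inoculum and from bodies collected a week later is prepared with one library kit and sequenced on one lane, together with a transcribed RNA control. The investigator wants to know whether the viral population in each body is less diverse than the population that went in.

The inoculum can serve as the baseline. Extra care is needed when input RNA comes from a bloodmeal, because blood may oxidize guanine and create rare G>U calls that inflate starting diversity. That situation calls for comparing all twelve substitution types between meals and mosquitoes. This inoculum was diluted in saline and never touched blood, so the ordinary analysis applies. Call variants in each sample at matched depth, judging background error from the control. Calculate 1 − Σp² at each site, where p is each allele's frequency, and compare the genome averages.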